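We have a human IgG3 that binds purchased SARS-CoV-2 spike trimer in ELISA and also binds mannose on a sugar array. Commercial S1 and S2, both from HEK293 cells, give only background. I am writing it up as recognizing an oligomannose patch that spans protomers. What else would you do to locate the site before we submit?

First buy the N-terminal and receptor-binding domains and titrate them beside S1, S2 and trimer. A blank S1 well does not exclude either: an isolated domain can give trimer-level signal despite a negative parent from the same cells. Few antibodies document this, but one plate checks yours. Keep it as IgG3, since IgG1 conversion can weaken binding, and include two control antibodies per domain.

Next compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Loss only after digestion implicates glycans. Mannose binding does not establish their class, so test antigen from GnTI-deficient cells, verifying its lower mass. Weaker binding points to processed glycans.

If a domain binds, knock out each of its N-linked sites, complex-type included. Divide each mutant's titration area by the wild-type area, and check sites with low ratios against site-specific mass spectrometry data.

Repeat those knockouts, singly and together, in soluble trimer, alongside a construct lacking the region. Unchanged binding could mean an incidental contact or compensation, so claim only isolated-domain binding and a probable contact until confirmed. If every domain is negative, map directly in the trimer.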